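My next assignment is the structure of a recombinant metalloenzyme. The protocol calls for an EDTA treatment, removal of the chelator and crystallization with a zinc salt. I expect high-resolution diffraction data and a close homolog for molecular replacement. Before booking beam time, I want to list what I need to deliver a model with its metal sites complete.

The protocol only tells me what goes into the drop. An enzyme can go through all this and hold a different metal, as the acidic leucine aminopeptidase from Trypanosoma brucei can, most likely with manganese. How common that is remains unsettled, and either element would give me an anomalous peak near 1 Å.

So X-ray fluorescence heads my list. I will excite the crystal and a blank loop of its solution at 0.98 Å, watching 8.64 keV for zinc and 5.90 keV for manganese. If zinc beats the blank and is the sole transition metal, a strong anomalous peak and suitable geometry will suffice.

If zinc is missing or has company, I must examine each site. That means collecting at 0.98 and 1.305 Å on one crystal, leaving Friedel pairs unmerged, and making anomalous maps with refined phases and matching resolution. With similar data quality, a fall to roughly a fifth indicates zinc. A rise excludes it as the main occupant, and an intermediate change may mean a mixture.

I will reserve time for both wavelengths and build whichever element the spectrum and maps jointly support.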